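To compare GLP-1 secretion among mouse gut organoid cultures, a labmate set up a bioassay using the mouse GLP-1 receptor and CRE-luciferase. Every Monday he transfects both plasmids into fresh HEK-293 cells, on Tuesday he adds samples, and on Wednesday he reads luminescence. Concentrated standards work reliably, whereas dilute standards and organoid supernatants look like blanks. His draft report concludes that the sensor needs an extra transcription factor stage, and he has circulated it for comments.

The Monday transfection is the detail that matters, because it means every sensitivity estimate comes from transient expression. That format can inflate EC50 by upwards of two orders of magnitude, probably through cell-to-cell differences in plasmid number. He should not count on a better plasmid ratio to cure it.

Before keeping his conclusion, he should move the receptor into a selectable Sleeping Beauty transposon, deliver it with transposase, and select for about ten days, confirming that untransfected cells die. Integrating the reporter too is preferable, though he can go on transfecting it.

He should then test the pool, his Monday cells and receptor-free cells under matched conditions, using vehicle and 1 pM to 10 µM GLP-1 in triplicate for about 24 hours. Four-parameter logistic fits from independent runs will show whether log EC50 has moved, which is not assured for this receptor. Concentrations typical of his supernatants must also give graded signals above the vehicle mean plus three standard deviations. A borderline pool calls for screening clones, and the extra stage comes last.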